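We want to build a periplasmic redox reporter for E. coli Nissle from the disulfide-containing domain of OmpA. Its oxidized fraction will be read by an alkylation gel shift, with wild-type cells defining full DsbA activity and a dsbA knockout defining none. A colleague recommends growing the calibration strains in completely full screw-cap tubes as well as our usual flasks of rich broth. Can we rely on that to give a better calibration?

Start with what a band contains. It holds accumulated protein, and an oxidized molecule looks the same whichever route formed its disulfide.

In a simple model, reduced reporter is oxidized through DsbA with rate constant a and by other routes with rate constant b, while growth dilutes it at rate g. The steady-state oxidized fractions are then:

Wild type: W = (a + b)/(a + b + g)

Knockout: K = b/(b + g)

When DsbA is fast, W approaches 1 and the calibration span, W − K, approaches g/(b + g). Thus b only has to rival growth to shrink the span badly, even if it is tiny beside a. Matching aeration between strains leaves b in the formula.

Native OmpA does stay substantially oxidized in aerated cells lacking DsbA, and much of that oxidation depends on oxygen during growth. Direct reaction with air is the leading guess, though a backup route tied to aerobic metabolism could also account for it. Restricting oxygen works in both cases, so the remedy does not rest on settling the mechanism.

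What is less assured is that behavior established in one background in minimal medium will carry over to an engineered domain in broth-grown Nissle. Test that as follows.

1. Grow both reporter strains in duplicate in completely full 15 mL screw-cap tubes, alongside duplicate shaken flasks.

2. At your intended growth phase, harvest directly into ice-cold trichloroacetic acid at a final 10% (w/v).

3. Lyse and alkylate all samples identically. This can be done in air.

4. Measure the oxidized band as a fraction of total reporter, and calculate W − K separately for each oxygen condition.

If the span grows in full tubes and W stays high, adopt the tubes alongside the flasks, and read every later sample against standards grown the same way.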